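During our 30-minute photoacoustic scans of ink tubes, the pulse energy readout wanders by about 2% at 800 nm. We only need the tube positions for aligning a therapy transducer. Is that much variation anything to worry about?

No, 2% is normal for a pulsed laser and won't affect your alignment. Pulse energy changes the brightness of the tubes, while their positions come from acoustic arrival times, so carry on without correcting it. Just keep the water temperature steady and use the matching speed of sound, since a 1 °C change shifts apparent positions by nearly 0.1 mm at a range of 40 mm.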